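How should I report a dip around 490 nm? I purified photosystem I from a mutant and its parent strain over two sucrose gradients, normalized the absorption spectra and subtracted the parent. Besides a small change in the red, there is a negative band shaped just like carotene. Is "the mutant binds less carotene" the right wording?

Reading pigment loss straight from the subtraction is common, but loose carotenoid can survive two gradients unequally, and an excess in the parent produces that same dip. Put both samples through another gentle sucrose gradient in parallel and collect the same oligomeric band. Normalize as before, then overlay the old and new differences. If the 350–520 nm signal disappears while the red change holds, it was loose pigment. If it only weakens, repeat, because three gradients are no guarantee. Claim loss only if the dip persists and analysis of the repurified pigments agrees.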